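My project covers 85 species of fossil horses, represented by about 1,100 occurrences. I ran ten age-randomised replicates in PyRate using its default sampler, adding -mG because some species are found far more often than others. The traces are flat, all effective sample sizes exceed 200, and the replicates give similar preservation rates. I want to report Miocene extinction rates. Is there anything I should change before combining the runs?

Your runs used the default sampler, Metropolis-Hastings, on a dataset small enough for it to converge. The false convergence associated with -mG arises when it is paired with Gibbs sampling on very large datasets, where individually steady replicates can disagree sharply about preservation. You have not used that pairing, and your replicates agree. Keep -mG, since it accounts for the uneven preservation you expect among horses. Remove the burn-in, combine the ten posterior samples, and report extinction rates through the Miocene with their 95% credible intervals.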